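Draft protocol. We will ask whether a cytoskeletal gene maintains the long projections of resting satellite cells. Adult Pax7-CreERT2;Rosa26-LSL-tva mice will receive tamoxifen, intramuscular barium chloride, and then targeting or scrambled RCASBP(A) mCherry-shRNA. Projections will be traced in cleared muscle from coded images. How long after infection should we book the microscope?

Comments. Tracing is subjective, but coding the images handles observer bias.

The date depends on a preparatory step that removes the condition being measured. Helping a tool in this way turns a study of maintenance into one of recovery, even when the tool might have managed unaided.

Barium chloride supplies the dividing cells that RCAS likes, but activated cells retract their projections. Failure to regrow them could be misread as failure to keep them. Repeated intravenous RCAS can label enough cells without injury, though not every lab finds this.

1. Omit the injury.
2. From three days after tamoxifen, give concentrated virus by tail vein on three consecutive days.
3. Pilot the labeled fraction of Pax7+ cells, with EdU during dosing and TVA-negative controls.
4. If labeling suffices, harvest three weeks after the last dose, and book imaging to follow clearing.
5. Confirm that control-labeled single cells are over 95% Pax7+ and under 5% MyoD+. Increased MyoD and fiber labeling after knockdown would signal lost quiescence.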